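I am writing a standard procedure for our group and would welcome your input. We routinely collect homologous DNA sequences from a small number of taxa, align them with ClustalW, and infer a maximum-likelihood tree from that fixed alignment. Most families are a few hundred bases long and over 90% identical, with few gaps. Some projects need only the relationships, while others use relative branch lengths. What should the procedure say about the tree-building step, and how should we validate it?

Have it ask where the alignment came from and which quantity is wanted. For topology from ClustalW, specify gaps as missing. For relative branch lengths with short gaps, a column-based indel model may remain the better option.

Avoid any rule that enables the indel model on high identity alone. That model requires homologous residues and no more than one insertion per column. ClustalW violates this by compressing columns, and even in the mid-nineties of percent identity, the resulting false histories can leave the model marginally worse at topology. It may win narrowly when substitutions and gaps are each down near 2%.

Validate each type of family as follows.

1. Examine the distribution of gap lengths. Independent columns turn one long gap into many events. Gaps of typically three bases can remove most of the topological benefit, long tails can make it a loss, and both degrade branch scores.
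2. Simulate comparable families from known trees, retaining the correct alignments.
3. Pass the ungapped sequences through your production alignment settings. Make this mandatory, as it can reverse the verdict.
4. Calibrate identity and gap content against your data using those realigned outputs, since compression hides gaps in divergent families.
5. Infer trees both ways from both the correct and the realigned files.
6. Express the topology success rates as 100 × (indel − missing) / max(indel, missing), with an interval from bootstrapping the simulated trees. Positive values favor modeling indels. Follow the realigned value, remembering that a few percent says little about any one family.
7. Assess branch score distance separately, after scaling true and inferred trees to a mean branch length of one.

State that the defaults have limited backing, covering one single-residue model, one aligner and small simulated trees. They do not settle the choice for curated structural alignments, phylogeny-aware aligners, multi-residue models, or joint estimation of alignment and tree.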